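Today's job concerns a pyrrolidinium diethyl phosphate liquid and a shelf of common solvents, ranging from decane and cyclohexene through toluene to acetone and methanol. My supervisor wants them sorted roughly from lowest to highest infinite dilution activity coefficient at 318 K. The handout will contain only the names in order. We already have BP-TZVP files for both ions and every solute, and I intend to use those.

A hurried calculation would get the sizes of the hydrocarbon coefficients wrong. In diethyl phosphate liquids, COSMO-RS at BP-TZVP tends to put them too low. Cheaper BP-SVP-AM1 falls short by less, while BP-TZVPD-FINE inflates alkanes around ten times, although it is the best starting point for alcohols, ketones and ethers. If anyone needed magnitudes, I would compare all three by family.

But this handout gives only names in order. Across such varied solutes, the levels largely preserve the ranking even when their values are far off. Rebuilding my files would gain me little, so I'm keeping BP-TZVP.

I'll load its matching parametrization, specify equal amounts of cation and anion, calculate each coefficient at 318 K and sort. Halving the separate-ion values to reach the ion-pair basis won't move any name. I'll mention that close neighbors could swap places.

Published experience isn't uniform, so I'll check the order of a few solutes against any measurements available for this anion. Then the handout can go out.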